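When does a negative test mean that nothing is there? Antithrombin binding is used to detect 3-O-sulfate, a modification of cell-surface sugar chains. Yet antithrombin recognises only certain arrangements of it. After an enzyme is knocked out, binding can vanish while most of the modification persists. A negative excludes only the forms that the test can recognise.

**Exercise**

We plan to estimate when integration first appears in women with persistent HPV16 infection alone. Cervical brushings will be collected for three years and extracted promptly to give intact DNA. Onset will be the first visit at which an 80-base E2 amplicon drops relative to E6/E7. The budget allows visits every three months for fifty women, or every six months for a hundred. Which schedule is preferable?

**Solution**

Both schedules treat a selective test's silence as true absence. The E2 site corresponds to antithrombin, and breaks elsewhere in the virus to the sulfate that it cannot bind. Women with those breaks will appear free of integration however often they attend, so onset will be recorded late or never.

Fix the assay first. It responds only to damage that interrupts its amplicon, so replace the short site with five 1–2 kb tiles running from E1 through L1, and a reference of matching length. Expect sensitivity to rise from about three-quarters, or less with so short a site, to over nine-tenths, though high viral loads still mask integrants. Define onset as any tile dropping below the intact-control range, cost the six reactions, and then choose the shorter interval only if timing matters more than cohort size.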